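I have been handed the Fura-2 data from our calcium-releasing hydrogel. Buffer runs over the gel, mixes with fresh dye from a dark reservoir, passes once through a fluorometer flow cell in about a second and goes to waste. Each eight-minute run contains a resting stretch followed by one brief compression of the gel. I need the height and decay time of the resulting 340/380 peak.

Subtracting a constant baseline is my default, though it fails when the same dye stays illuminated and its two signals fade unequally. That would call for extrapolating an exponential from the pre-stimulus ratio. Here, however, the dye is replaced every second or so. The last reading uses dye as fresh as the first, so fading cannot accumulate.

I will therefore subtract the mean resting ratio from the background-corrected trace as usual, take the peak A at time tp, and fit A·exp[−(t − tp)/τ] to obtain the decay time τ.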